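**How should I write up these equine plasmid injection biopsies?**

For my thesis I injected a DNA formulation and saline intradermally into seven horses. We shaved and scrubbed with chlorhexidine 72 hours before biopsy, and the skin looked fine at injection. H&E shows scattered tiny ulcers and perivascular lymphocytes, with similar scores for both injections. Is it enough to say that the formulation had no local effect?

Slides like yours can arise from the shave and scrub alone. Horse skin may look recovered while still carrying microscopic ulcers and inflammation, and 72 hours does not guarantee healing. With ulcerated controls, you cannot conclude that the DNA spares the epidermis, since its effect could be hidden.

I would write, "Focal ulceration and perivascular dermatitis occurred at saline and treated sites, consistent with preparation injury. Epidermal safety could not be established."

To check that explanation, biopsy untouched skin alongside skin prepared on the same schedule but never injected. Evidence on how often these ulcers occur is thin, so your own baseline matters.

You may still detect a dermal response. Stain for calprotectin and, working blind, average positive cells in five random fields each of papillary and reticular dermis. Skip epidermis and hair sheaths, which stain too. Compare within horses, paying particular attention to the reticular layer.

Next time, add vehicle-only animals, as systemic responses can lift saline counts. Also pilot gentle clipping with shaving just before biopsy, a sensible but untested fix.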